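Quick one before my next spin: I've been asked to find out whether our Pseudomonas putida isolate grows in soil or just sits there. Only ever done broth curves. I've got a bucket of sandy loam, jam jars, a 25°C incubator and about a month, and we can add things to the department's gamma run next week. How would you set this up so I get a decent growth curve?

I'd inoculate irradiated soil sparsely and follow viable counts, since a heavy inoculum leaves little room for growth.

Sieve to 2 mm and send double-bagged soil for 25 to 50 kGy. Even 50 kGy can leave survivors that could regrow and inflate counts, so rewet some, incubate and plate at intervals, keeping plates a week. If anything grows, autoclave the soil shortly before inoculating and retest.

Put 20 g portions into autoclaved, loosely lidded jars. Mix in twice-washed cells at about 10,000 per gram, finishing at 60% of water-holding capacity. Incubate at 25°C, replacing lost water by weight.

Harvest three whole jars at 0, 8 and 24 hours and days 2, 3, 7 and 14, with identically incubated uninoculated controls each time. Shake each sample in 180 mL saline for 20 minutes, dilute, plate and plot log CFU per gram dry soil.

A hundredfold rise is convincing if controls stay blank or you confirm the colonies are your isolate. Irradiation releases nutrients and removes competitors, so for field relevance, also run live soil with a rifampicin-resistant derivative and selective plates.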